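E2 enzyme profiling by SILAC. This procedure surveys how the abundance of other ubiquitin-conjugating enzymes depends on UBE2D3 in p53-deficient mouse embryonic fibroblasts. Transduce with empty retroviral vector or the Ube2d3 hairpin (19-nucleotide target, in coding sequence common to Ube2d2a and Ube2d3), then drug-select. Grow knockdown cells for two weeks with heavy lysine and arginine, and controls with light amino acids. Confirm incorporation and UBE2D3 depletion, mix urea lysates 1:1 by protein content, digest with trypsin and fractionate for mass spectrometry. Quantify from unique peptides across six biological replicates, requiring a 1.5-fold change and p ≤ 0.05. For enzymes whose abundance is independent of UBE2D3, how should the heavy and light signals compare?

I start from equal protein mixing, which should give equal signals if the cultures differ only in UBE2D3. But the hairpin's target is also in Ube2d2a, so that transcript will be silenced directly. The control retains both enzymes, so this cannot cancel. Unique peptides distinguish the two proteins but cannot reveal why either fell, and an ordinary knockdown would easily exceed the 1.5-fold threshold in all six replicates. Chance silencing of other E2s through partial matches seems much less likely than this perfect match.

I also notice that the knockdown is always heavy. Two weeks of growth and confirmed incorporation make residual light protein a minor concern. Arginine conversion to proline could lower heavy signals for proline-containing peptides, but it would need to remove a third of the signal to cross the threshold alone. That is unlikely across a whole protein unless conversion is substantial, which the spectra would reveal.

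I therefore expect heavy-to-light ratios near 1:1 for most independent enzymes, but UBE2D2 should be clearly lower in the heavy channel even if it is wholly independent of UBE2D3. Other changes could reflect loss of either enzyme. To attribute them, I would use a Ube2d3-specific hairpin or rescue with hairpin-resistant UBE2D3, including a label swap.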